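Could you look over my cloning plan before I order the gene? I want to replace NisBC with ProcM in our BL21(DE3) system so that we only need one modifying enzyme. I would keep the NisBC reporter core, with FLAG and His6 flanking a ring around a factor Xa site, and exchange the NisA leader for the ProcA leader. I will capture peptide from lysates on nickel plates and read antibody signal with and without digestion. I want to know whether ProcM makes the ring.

Replace FLAG with HA in the gene order, and leave His6 where it is. Although your reporter is largely resistant when made with NisBC, the FLAG version gives no resistant product with the ProcA leader and ProcM. The HA version gives detectable resistance. ProcM's reputation for accepting many substrates does not rescue the original design, and following that design could persuade you to drop a working enzyme or rebuild a usable ring. FLAG's concentrated charge is the probable obstacle, though that is unproven.

Then proceed as follows.

1. Keep the ring residues and the factor Xa site unchanged behind the ProcA leader. Order an anti-HA antibody for detection.
2. Make a control in which one of the two ring-forming residues is alanine, so that the bridge cannot form.
3. Grow the HA reporter with ProcM, the HA reporter without ProcM, and the alanine control with ProcM. Your existing FLAG reporter with NisBC can serve as a positive control, read with anti-FLAG.
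4. Split each preparation between a factor Xa digest and a mock digest, treating them alike in every other respect.
5. Capture on the nickel plates, wash, and detect the other tag. Linear peptide loses that tag when cut, while a ring spanning the site keeps it attached.
6. Confirm that the mock-digested wells give a good signal, then calculate percent resistance as 100 × digested / mock-digested.
7. Compare the result with the two negative controls, which should lose nearly all their signal. If they do not, improve the digestion before interpreting the plate.

Expect measurable resistance without requiring complete cyclization. If you unexpectedly see none, test ProcM on a natural ProcA substrate and look for losses of 18 Da per dehydration in your peptide. If resistance stands above the controls, conclude that ProcM makes the ring and continue with the HA construct.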